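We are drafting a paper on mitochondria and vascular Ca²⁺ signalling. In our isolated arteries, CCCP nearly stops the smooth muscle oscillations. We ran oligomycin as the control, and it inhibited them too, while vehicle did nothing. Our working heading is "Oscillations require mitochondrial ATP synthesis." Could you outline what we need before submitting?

Hold that heading for now. Oligomycin can mimic CCCP by a different route, because stalling ATP synthase promotes reactive oxygen species (ROS) that can inhibit oscillations. Not every laboratory finds this, so test it in your arteries.

1. Run the deciding experiment, giving vehicle, oligomycin (1 µM for 20 minutes) and CCCP (1 µM) alone and with the mitochondrial antioxidant MitoTEMPO (10 µM).
2. Separate spikes from the slow plateau and express inhibition as 1 − after/before. Test directly whether MitoTEMPO changes it, counting animals as replicates.
3. Measure both superoxide and total ROS, as the former can look flat while the latter rises.
4. Check with TMRE that mitochondria depolarize only in CCCP.

If MitoTEMPO keeps oscillations going with the synthase blocked, that argues against your heading. If CCCP still inhibits despite the antioxidant, depolarization is its likely route, whereas relief of both drugs points towards ROS for both. Your heading becomes defensible if inhibition persists with ROS held down and you measure a fall in ATP.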